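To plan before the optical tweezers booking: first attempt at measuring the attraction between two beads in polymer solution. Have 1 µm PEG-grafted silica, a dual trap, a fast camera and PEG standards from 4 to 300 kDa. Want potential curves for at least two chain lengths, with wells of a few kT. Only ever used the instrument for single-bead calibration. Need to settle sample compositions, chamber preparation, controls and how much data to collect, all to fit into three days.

I'd use the 100 and 300 kDa PEG, each at 0.25, 0.5 and 1 mg/mL, in 20 mM NaCl with 2 mM buffer near pH 7.5. Their radii of gyration are roughly 18 and 33 nm, giving depletion ranges you can resolve, unlike the shortest standards. On PEG-grafted beads, chains below about 10 kDa may also need tens of times the mass concentration, probably because the coating masks their attraction, so they would need their own titration. Ideal theory predicts about 3 kT near 0.4 mg/mL for both long polymers, but the grafted layer will reduce that, so be ready to go to 2 or 3 mg/mL. Dissolve 5 mg/mL stocks overnight with gentle rocking, since sonication breaks long chains.

Make coverslip chambers with double-sided tape, passivate with PLL-g-PEG or Pluronic F127 on hydrophobic glass, rinse thoroughly and seal after filling. Use a bead volume fraction around one in a million to avoid catching strays, and work 10 µm above the glass. Silica sinks, so collect your pair promptly.

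Use weak, orthogonally polarised traps, around 2 to 5 pN/µm, positioned so the beads often approach contact. Record at 500 to 1000 frames per second with exposures near 100 µs. The potential in kT is minus the natural log of the separation histogram, after subtracting the trap contribution. Aim for ten minutes per pair and five pairs per condition, cropping the image tightly.

Your essential control is polymer-free buffer at identical power and spacing, which captures optical coupling between the beads. Also record each trap occupied alone. Overlapping images bias separations near contact, so fit both beads together and test your tracking on synthetic pairs built from single-bead images.

Spend day one on calibration, buffer controls and finding the concentration, day two on 300 kDa, and day three on 100 kDa and repeats. Write the analysis beforehand so you can check each curve immediately. If pairs never separate, halve the polymer. If they stick in buffer alone, lower the salt and suspect the coating. If time runs short, drop concentrations before dropping replicates.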